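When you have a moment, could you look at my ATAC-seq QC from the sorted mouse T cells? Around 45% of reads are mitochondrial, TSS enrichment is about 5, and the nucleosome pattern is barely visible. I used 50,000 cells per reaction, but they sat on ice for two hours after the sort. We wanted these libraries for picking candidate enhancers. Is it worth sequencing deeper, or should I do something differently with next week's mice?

I'd make new libraries next week. A TSS enrichment of 5 is poor for mouse T cells, though the score depends on the pipeline, and deeper sequencing won't fix the background that hides weaker enhancers.

The likeliest problem is cell damage from the sort and wait, with the lysis conditions adding mitochondrial reads. I'd change these things:

1. Sort gently with a viability dye, using an 85 or 100 µm nozzle, into medium with serum. Aim for over 90% viability and start within about 30 minutes, staggering the mice if needed.
2. Use Omni-ATAC if you aren't already. Lyse 50,000 cells for three minutes on ice in resuspension buffer with 0.1% NP-40, 0.1% Tween-20 and 0.01% digitonin. Wash with 1 ml of buffer containing Tween as the only detergent, which removes much of the mitochondrial material.
3. Spin at 500 g for ten minutes at 4°C. Note the tube's orientation, because the pellet is nearly invisible and losing nuclei causes overtagmentation.
4. Tagment in 50 µl of Omni reaction mix with 2.5 µl of Illumina Tn5 for 30 minutes at 37°C, shaking at 1,000 rpm. Clean up immediately and set the PCR cycles by qPCR, usually 8 to 12 in total.
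5. Check for a nucleosome ladder, then sequence a few million reads. Look for TSS enrichment above 10, ideally 15, and mitochondrial reads below about 20% before going to roughly 50 million pairs per library.

If you can get a spare spleen first, compare immediate processing with two hours on ice, checking viability just before lysis. If only the delayed sample is poor, the wait was responsible. If both are poor despite healthy cells, inspect and count the nuclei, then titrate lysis time and Tn5.

Meanwhile, ImmGen's ATAC-seq data cover many mouse T cell subsets, so you can start shortlisting enhancers now.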